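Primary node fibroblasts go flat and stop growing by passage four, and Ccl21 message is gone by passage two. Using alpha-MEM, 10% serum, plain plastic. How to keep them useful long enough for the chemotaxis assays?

Use the cells at passage one or two, and don't rely on them to make CCL21. Losing Ccl21 on plastic is normal, and no medium change reliably restores it. The flattening is probably senescence, which you can delay.

For the next prep, I'd make these changes:

1. Start with more cells. Pool skin-draining nodes from five to ten young mice and digest with 0.8 mg/ml dispase, 0.2 mg/ml collagenase P and 0.1 mg/ml DNase I, collecting released cells every 10 to 15 minutes. Rinse off lymphocytes after 24 hours and aim to assay on days 7 to 10.
2. Grow them in 3 to 5% oxygen if you can, since oxidative damage drives senescence in mouse fibroblasts.
3. Split only 1:2 or 1:3 at about 80% confluence, with brief trypsinization, because sparse cultures stall sooner.
4. Keep the alpha-MEM, but coat with collagen I and compare serum lots. FGF2 at 2 to 5 ng/ml may help growth, though it can shift the phenotype.

Splitting one prep between low and room oxygen should tell you by passage four whether that is the main problem. If both stall, test for mycoplasma. Also confirm that the cells are podoplanin positive and negative for CD31 and CD45.

If you need migration toward their own CCL21, use freshly isolated cells within a day or two, or switch to node slices. Collagen gels, interstitial flow and lymphotoxin beta receptor agonists are worth a pilot, but expect partial recovery at best. Check protein by ELISA, remembering that CCL21 sticks to matrix, so supernatants can underrepresent it.

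If you just need a dependable source, transduce Ccl21a into early cells or an immortalized line. For the assay, use 5 micron transwells for two to three hours, with 100 to 500 ng/ml recombinant CCL21 as the positive control. Include a CCL21 blocking antibody, because cultured fibroblasts still make CXCL12, which also attracts T cells.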